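Averaging over members that behave differently can nearly erase a real contrast. Consider cultured cells classed as dividing or resting before a stress. Many dividing cells subsequently enter rest and survive better, improving their original group's score. Rest then seems barely protective, although tracking each lineage exposes the benefit. Any supposedly uniform group may hide such a split.

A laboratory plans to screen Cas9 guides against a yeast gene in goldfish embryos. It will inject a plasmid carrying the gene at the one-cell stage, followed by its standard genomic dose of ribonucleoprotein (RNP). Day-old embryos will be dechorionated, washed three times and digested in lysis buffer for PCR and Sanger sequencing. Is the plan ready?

The supposedly uniform group here is the plasmid. Like the dividing cells, it can split after the experiment begins, with some entering nuclei, where repair creates indels, and some staying outside. Washing removes neither portion. Their combined trace would understate editing, and sound guides could be discarded.

The plan needs a pilot first. In zebrafish, whole-embryo lysis can mask indels, probably because cytoplasmic plasmid is left unedited, and goldfish may share the problem. Clone a proven goldfish target into the plasmid and compare whole lysate with nuclei, prepared cold by two 8-minute spins through 1 M sucrose at 5,000 × g. If the nuclei show more plasmid editing, use them throughout. Also raise the RNP to about twice the genomic dose, the working level for zebrafish.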